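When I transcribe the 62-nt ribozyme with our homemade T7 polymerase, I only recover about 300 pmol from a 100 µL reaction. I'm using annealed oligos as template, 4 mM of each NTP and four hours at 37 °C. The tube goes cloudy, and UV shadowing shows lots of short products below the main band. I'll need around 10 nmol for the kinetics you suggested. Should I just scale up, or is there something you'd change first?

I'd optimise first, starting with magnesium and the template. You'd need about 3.5 mL at your present yield, whereas 1 to 2 nmol per 100 µL is a reasonable target. The cloudiness is almost certainly magnesium pyrophosphate, a sign that the polymerase is active. The short products are probably abortive transcripts, and some are normal.

Your 16 mM total NTP binds roughly as much magnesium, and the precipitate removes more. Try 20 µL reactions at 20, 30 and 40 mM MgCl2, each with your usual and double the polymerase. Use 40 mM Tris at pH 8, 2 mM spermidine, 10 mM fresh DTT, 0.01% Triton X-100 and 1 µM template, plus inorganic pyrophosphatase at about 2 U/mL if you have it. Assemble at room temperature so that spermidine doesn't precipitate the DNA, and compare the full-length bands on one gel.

Meanwhile, check how the transcript starts. T7 strongly prefers one or preferably two initial guanosines, and early uridines encourage abortion. If the start is poor, redesign it, checking that the ribozyme still pairs with its substrate and reacts. Use a PAGE-purified template strand, since crude oligos this long contain many truncated or damaged copies. If only the promoter is double-stranded, filling in the rest often helps too. Should none of this work, run commercial T7 alongside yours. A smear that worsens with time would point to RNase in your prep.

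Check recovery as well, by running equal fractions of crude and purified RNA side by side. Before loading the preparative gel, clear the precipitate with EDTA in excess over magnesium, because it can trap RNA. Then crush the slice thoroughly and elute twice.

Scale the best condition to 1 mL, or more if the pilot calls for it, and concentrate it before loading across a wide well. If the yield won't budge, 4 to 5 mL is perfectly reasonable with homemade enzyme. Pool everything and freeze aliquots so that all your kinetics use one batch.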